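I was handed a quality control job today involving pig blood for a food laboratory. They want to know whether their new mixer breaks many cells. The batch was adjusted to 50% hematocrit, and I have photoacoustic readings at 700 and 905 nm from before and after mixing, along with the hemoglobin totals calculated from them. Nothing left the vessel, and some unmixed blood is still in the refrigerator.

My instinct says those totals cannot help, because breaking cells conserves hemoglobin. But in concentrated blood, the near-infrared photoacoustic total roughly tracks the cells that remain whole. I can therefore estimate the broken fraction as one minus the ratio of the final total to the initial total, provided geometry matches and fluence and gain are normalized.

The evidence is slim, and I cannot assume the same slope for this pig blood. I will combine the spare blood with its own clarified lysate to represent 0–30% lysis, then correct my estimate against those standards.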